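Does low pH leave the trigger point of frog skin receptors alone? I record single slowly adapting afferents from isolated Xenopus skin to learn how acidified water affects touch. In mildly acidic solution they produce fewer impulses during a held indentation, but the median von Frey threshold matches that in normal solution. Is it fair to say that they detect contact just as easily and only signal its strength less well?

That remains open. A filament tells you only that threshold lies somewhere between the last force that failed and the first that worked. With forces roughly doubling along a set, a receptor could need half again as much force and still answer to the same filament. Applying them by hand blurs things further.

Use a probe under force feedback, centered where the unit is most sensitive, and raise the load smoothly from zero. The force recorded at the first evoked impulse is your threshold. A starting ramp is 0 to 100 mN in 10 seconds, but sensitive frog units may need a smaller range and slower rise. Settle that in pilots, then match tip and rate between solutions. List units that never respond as above the maximum.

Claim equal sensitivity only if the confidence interval on the threshold ratio rules out a biologically important change. Keep held indentations for measuring firing.

The case for ramps is indirect, so check both techniques on the same frog units and analyze them separately. Slow ramps may be unsuitable if you later include rapidly adapting units, which depend on velocity.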